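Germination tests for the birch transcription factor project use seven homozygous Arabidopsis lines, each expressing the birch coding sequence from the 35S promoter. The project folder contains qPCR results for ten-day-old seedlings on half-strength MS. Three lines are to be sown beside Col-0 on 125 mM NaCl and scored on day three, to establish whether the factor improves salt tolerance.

Select the three lines from RNA collected on salt. Even 35S transcripts can fall sharply there, making an effective gene look inactive.

1. Sow all seven lines and Col-0 on 0 and 125 mM NaCl, with at least three independent pools each, so that noise can be estimated.
2. Harvest at 48–72 hours, when germination is being decided. Salt slows development, so consider adding same-stage seedlings treated or mock-treated for 24 hours.
3. Find ΔCt by subtracting the mean Ct of salt-stable references from the transgene Ct. This corrects for input.
4. Keep the three lines with the lowest ΔCt on salt, because they have the most transcript during the test.
5. Enter retention, 2^−(ΔCt salt − ΔCt control), beside germination. If it falls clearly below one across lines, a lack of tolerance settles nothing.
6. After a shared drop, test an unrelated reporter with the same promoter and terminator. If that stays level, consider synonymous changes at predicted host microRNA sites. This remedy rests on thin evidence, so confirm that the new transcript persists on salt.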